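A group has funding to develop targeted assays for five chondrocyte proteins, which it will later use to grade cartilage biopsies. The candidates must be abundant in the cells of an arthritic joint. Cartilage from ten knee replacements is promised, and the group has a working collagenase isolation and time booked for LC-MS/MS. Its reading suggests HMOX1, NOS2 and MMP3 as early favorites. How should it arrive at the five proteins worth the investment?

Start from what the instrument receives:

Measured amount = amount in the joint + amount made during isolation − amount lost during isolation.

The shortlist needs the first term. Living cells enlarge the second overnight, inducing all three favorites, HMOX1 by up to about a hundredfold. Adding donors cannot average away a shared bias. Faster digestion with a translation inhibitor shrinks the second term, but degradation sustains the third. Suppressing both requires halting the cells before isolation, and nothing here needs them alive.

Therefore, fix fresh cartilage fragments in 0.1% paraformaldehyde for 2 hours at 4°C. Wash in PBS, then digest at 37°C with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight. Crosslinking this light still allows cell release and quantification of about 7,000 proteins. Choose five that are consistently abundant across donors in those data.

The result approximates the first term, since agreement with an undigested proteome is unestablished and the enzymes may clip surface proteins. Confirm the finalists in tissue sections before paying for assays.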